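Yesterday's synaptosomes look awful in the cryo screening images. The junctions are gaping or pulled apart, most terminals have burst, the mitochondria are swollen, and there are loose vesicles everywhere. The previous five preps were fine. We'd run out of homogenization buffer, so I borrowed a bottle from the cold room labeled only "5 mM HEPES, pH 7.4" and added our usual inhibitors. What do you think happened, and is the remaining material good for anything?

They almost certainly lysed osmotically. Homogenization buffer normally contains 0.32 M sucrose, and if that bottle held only 5 mM HEPES, you essentially performed the standard hypotonic lysis step. That explains the burst terminals, swollen mitochondria and free vesicles together.

To confirm it, test the bottle on an osmometer. Expect around 10 mOsm/kg, versus well over 300 for your usual buffer. A refractometer also works, reading near zero instead of about 10.5 Brix.

Adding sucrose now won't restore the terminals, so exclude this prep from cleft measurements, vesicle distributions and functional assays. If it has stayed cold, it still has some uses:

1. PSD enrichment is the best bet, since PSDs tolerate lysis. Extract with 0.5% Triton X-100 for 15 minutes on ice, then pellet at about 32,000 g for 20 minutes.
2. The membranes are fine for antibody tests or qualitative Westerns, although soluble proteins will be depleted. Freeze aliquots at −80 °C today.
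3. The grids will do for practicing tilt series setup.

For the next prep, use 10.95 g sucrose per 100 mL final volume in 5 mM HEPES, pH 7.4, chill it and add inhibitors just before use. With five good preps behind you, I'd change nothing else, apart from freezing a few labeled spare tubes of buffer.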